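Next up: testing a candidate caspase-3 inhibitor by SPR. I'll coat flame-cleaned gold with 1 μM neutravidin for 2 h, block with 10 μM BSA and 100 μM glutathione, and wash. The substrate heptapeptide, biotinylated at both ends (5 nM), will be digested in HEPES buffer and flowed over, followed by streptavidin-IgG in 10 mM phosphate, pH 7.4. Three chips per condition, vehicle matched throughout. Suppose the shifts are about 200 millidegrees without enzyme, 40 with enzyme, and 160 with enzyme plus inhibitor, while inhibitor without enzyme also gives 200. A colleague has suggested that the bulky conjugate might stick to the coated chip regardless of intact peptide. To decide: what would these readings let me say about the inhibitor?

These readings would show that the candidate inhibits caspase-3 cleavage of the peptide at the tested concentration, restoring about 75% of the signal lost to digestion. The enzyme removes 160 millidegrees, and the inhibitor recovers 120 of them.

Conjugate sticking cannot explain that. The enzyme-only chips have the same coating and receive the same conjugate, yet give just 40 millidegrees, so peptide-independent binding can be no more than about that. A background shared by all conditions also drops out of the differences. The inhibitor would have to increase sticking to mimic protection, but without enzyme it leaves the signal at 200, so there is no sign that it affects the surface or label.

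The recovery therefore reflects more intact peptide bridging neutravidin and streptavidin-IgG. I will report it as 75% signal protection, with the spread across the three chips, since endpoint signal need not be proportional to enzyme rate. The candidate is worth taking on to a concentration series for an IC50.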